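Anyone studying stalled protein synthesis in yeast might expect lysine-free green fluorescent protein to reveal aggregates well, since it lacks the usual attachment points for a destruction signal. However, the substitutions also lower its abundance, possibly by spoiling its folding, and aggregates go unseen in ordinary extracts.

Microbiologists meet a related surprise when they replace tyrosine with phenylalanine to keep a polysaccharide-regulating kinase unphosphorylated. The mutant can mimic phosphorylation, probably because the lost hydroxyl also holds subunits together. The mechanisms differ, but each alteration appears to reach beyond the property it was chosen for.

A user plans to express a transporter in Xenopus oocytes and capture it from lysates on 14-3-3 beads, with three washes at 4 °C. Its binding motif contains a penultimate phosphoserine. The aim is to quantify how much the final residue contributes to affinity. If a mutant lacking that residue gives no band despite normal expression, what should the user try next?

We would first ask what else depends on the deleted part, since two moderate defects can multiply into an apparently total one. As lysines may support folding, this residue may support recognition by the oocyte's kinase. Beads capture only the phosphorylated fraction, so reading a blank lane as abolished affinity could greatly overstate the residue's contribution. Unlike the yeast reporter, this construct needs no redesign, because chemistry can supply the missing phosphate.

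In a mammalian channel tail, the same truncation reduces phosphorylation and resembles a knockout. Its phosphopeptide nevertheless binds just 3- to 23-fold less tightly, outperforming a related functional motif. Treat that range as provisional for your transporter.

Bring us both tails as labelled synthetic phosphopeptides, with unphosphorylated controls. We will estimate the mutant's Kd from the parent's and titrate 10 nM peptide with 1 nM to 100 µM protein. Separately, measure the phosphorylated fraction in oocytes on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine samples.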